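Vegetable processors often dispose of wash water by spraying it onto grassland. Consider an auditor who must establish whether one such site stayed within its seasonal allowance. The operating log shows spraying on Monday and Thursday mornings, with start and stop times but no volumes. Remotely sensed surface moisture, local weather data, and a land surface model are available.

Copy the logged days and hours into every simulation before estimating any volume. Concentrated doses can keep modeled ground wetter on average than the same water supplied without pause, so averaging the observations does not remove the influence of timing. A constant-rate model covers its moisture shortfall with water that was never sprayed. For twice-weekly application, the excess may approach a third, enough to make a compliant operator appear over the limit even though weekly patterns look right.

With timing fixed, simulate roughly 100 candidate volumes over each 16–24 day period. Assign weights of exp(−Σ(observed − simulated)²/(2σ²)), taking σ as the measurement error standard deviation, and scale them to sum to one. The weighted mean input minus rainfall estimates the wash water. Carry resampled states forward and add up the periods.

Support for this schedule effect is uneven among research groups, and its size needs local confirmation. Before ruling, create artificial observations from a known Monday and Thursday volume, then see how closely logged and constant timing each recover the seasonal sum.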